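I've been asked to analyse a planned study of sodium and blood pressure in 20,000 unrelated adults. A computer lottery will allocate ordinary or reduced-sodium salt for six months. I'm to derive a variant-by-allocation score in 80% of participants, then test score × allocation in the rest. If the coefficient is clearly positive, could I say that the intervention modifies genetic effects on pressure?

I'll be multiplying a score by an observed exposure, so I should ask whether the outcome could be hiding inside that exposure. If it were, the product would predict the outcome automatically. With habitual salt intake, a heritable trait, that could happen: blood pressure might modify genetic effects on intake, and I'd mistake that interaction for its opposite.

But this requires a route from a person's genes and pressure to the exposure. Mine is set by lottery, and neither can influence it. The direction is known, and there is no genetic component of allocation to score.

I'll fit the product with actual allocation as planned, including allocation, the additive score and the interaction score as main effects, and use robust standard errors. A clear positive coefficient would support saying that assignment to reduced-sodium salt modifies polygenic effects on pressure.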